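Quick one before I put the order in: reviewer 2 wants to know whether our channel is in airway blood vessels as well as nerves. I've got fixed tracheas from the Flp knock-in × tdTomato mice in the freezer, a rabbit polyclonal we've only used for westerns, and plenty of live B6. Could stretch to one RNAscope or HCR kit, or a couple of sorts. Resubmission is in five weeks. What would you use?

I'd order RNAscope multiplex and use fresh B6 tracheas, since it shows current expression in identifiable vessels.

- Probe for your channel, Pecam1 for endothelium and Notch3 for mural cells. Include positive and negative control probes, plus vagal ganglia as positive tissue.
- Fix for 24 hours in 4% PFA and cut 14 µm cryosections. Bake onto Superfrost Plus slides because cartilage lifts, and put your channel in far red to avoid elastin autofluorescence.
- If your reporter is Ai65F, treat red tracheal vessels as probable background, since they can express tdTomato without Flp. Stain your stored tracheas for CD31 and TUJ1, but count vessel labeling as support only if matched reporter-only tracheas are clean. Even then, it may record past expression.

Check probe delivery today, and choose HCR if a custom probe would arrive sooner that way. Sorted endothelium with qPCR is the fallback for scarce transcripts. Skip the polyclonal unless you can validate it on knockout tissue.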